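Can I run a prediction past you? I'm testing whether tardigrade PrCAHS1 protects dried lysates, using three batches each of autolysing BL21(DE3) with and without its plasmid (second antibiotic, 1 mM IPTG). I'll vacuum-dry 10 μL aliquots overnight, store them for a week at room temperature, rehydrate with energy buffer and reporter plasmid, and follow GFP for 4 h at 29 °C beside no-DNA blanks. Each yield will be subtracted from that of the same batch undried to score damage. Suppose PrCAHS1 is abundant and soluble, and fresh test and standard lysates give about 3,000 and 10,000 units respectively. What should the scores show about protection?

I'll follow the activity through. The test lysate starts at 3,000 units against 10,000, plausibly because the plasmid, antibiotic and induction have cost it translation capacity. Drying and storage leave some fraction of each, rehydration turns that into GFP, and the blanks remove background. The subtraction then carries the starting difference straight into the score.

How much does that matter? The test lysate can lose at most 3,000 units, which the standard exceeds once it loses more than 30%. If both retain a tenth, I get damage scores of 2,700 and 9,000 with no protection at all. Even a completely dead test lysate would beat a standard that retained half its activity.

So I expect lower damage scores with PrCAHS1 whether or not it protects, since a week dry at room temperature will probably cost well over 30%. I'd instead divide each blank-corrected dried yield by its own fresh yield, check that dried signals clear the blanks, and report absolute yields too. Higher fractional retention would suggest protection. Because yield needn't scale linearly with surviving machinery, I'd confirm by adding purified PrCAHS1 or a control protein to one standard lysate before drying.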